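Can a sample be all there and still not work? Consider long DNA being prepared for methylation sequencing. The standard hot step that parts its strands gives a poorer library than a cooler recipe with extra formamide. Heat probably nicks the strands, leaving DNA that cannot be amplified.

Now consider parasite spores kept frozen for a survey of nematode hosts. You can still count them, and they still infect the usual worm, but they may no longer infect a marginal host. Storage probably weakens them. Each time, the material outlasts its ability to perform.

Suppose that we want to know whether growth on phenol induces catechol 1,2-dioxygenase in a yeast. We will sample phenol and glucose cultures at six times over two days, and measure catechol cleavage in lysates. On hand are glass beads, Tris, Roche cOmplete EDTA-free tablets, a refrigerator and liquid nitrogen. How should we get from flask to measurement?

A time course tempts us to save everything for the end. Total protein would then reassure us, as a spore count does, while working enzyme dwindled like those copyable strands. Freezing can kill this activity, and a day's refrigeration can halve it in crude extract. We could miss induction, or place it too late.

Now for something our comparisons cannot tell you. Those tablets can almost abolish the activity even in fresh lysate. We don't know why, and we know it for only one yeast enzyme. So lyse each sample cold as it comes, near pH 7.5, without tablets or EDTA. Read it straight away at 260 nm with 0.5 mM catechol. If a tablet-containing extract ever seems inactive, repeat from fresh cells without it before doubting the gene or its iron supply.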